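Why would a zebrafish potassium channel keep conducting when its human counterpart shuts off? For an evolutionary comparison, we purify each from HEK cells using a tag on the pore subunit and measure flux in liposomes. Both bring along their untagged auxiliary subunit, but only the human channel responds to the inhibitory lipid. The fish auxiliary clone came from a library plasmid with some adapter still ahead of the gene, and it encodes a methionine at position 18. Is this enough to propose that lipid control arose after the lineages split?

Not yet, because you may be comparing a complete human subunit with an incomplete fish one. Adapter bases may divert translation to the later methionine. That product could predominate and bind the pore normally while lacking a segment needed for inhibition, so copurification does not clear it.

Start by recloning the fish gene with just a Kozak element between the cloning site and its own start codon. Keep its natural second amino acid and leave the N-terminus untagged. Also prepare a version lacking residues 1–17, and read both plasmids from the promoter past the downstream junction.

Put the purified channels next to your original batch on a gel capable of separating subunits about 1.9 kDa apart. Intact material should give one auxiliary band, running more slowly than the deletion. Send anything ambiguous for mass spectrometry. Then titrate lipid against the pore alone and both new complexes, normalizing flux to protein.

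Support for this artifact is limited, and your adapter may be innocent. However, a species difference becomes credible only when a demonstrably full-length fish complex still fails to respond.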